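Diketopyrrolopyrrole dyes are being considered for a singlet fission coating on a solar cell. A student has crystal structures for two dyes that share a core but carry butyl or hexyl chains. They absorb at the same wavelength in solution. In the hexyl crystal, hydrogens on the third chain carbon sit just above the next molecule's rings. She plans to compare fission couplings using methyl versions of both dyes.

**Do the matching spectra justify her models?**

They do not. The spectra show that the chains scarcely affect an isolated dye's excitation energy. Coupling depends on the region between molecules, where the hexyl chain makes a contact that methyl would erase. In perylenediimides, such contacts can shift couplings either way, up to about twofold, and reorder packings.

**What should she build instead?**

She should keep at least propyl for the hexyl dye, because even the usual minimum of ethyl would lose the contacting third carbon. The fragment must retain its crystal conformation, and the cores must retain their slips and separation. She should inspect the intact butyl dimer and treat any contacts there likewise.

**When can she trust the comparison?**

The effect's size is not established for these dyes, so she must check it herself. For each packing with contacts, she should calculate the coupling with shortened and full chains at one affordable level, extending the fragment until they match. She can name a winner once the difference between dyes clearly exceeds the residual mismatch.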